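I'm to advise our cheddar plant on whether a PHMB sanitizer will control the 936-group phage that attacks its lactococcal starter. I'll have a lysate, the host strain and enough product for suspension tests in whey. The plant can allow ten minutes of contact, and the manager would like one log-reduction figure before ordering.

Normally I'd calculate from one countable plate, but PHMB titers can swing between times and dilutions. Clumping might be responsible and could exaggerate kill.

I'll compare equal phage additions to neutralized sanitizer and water, improving neutralization and repeating if recovery is clearly lower. Then I'll titer consecutive dilutions separately at 2, 10, 20 and 30 minutes. Consistent titers earn a log reduction in plaque-forming units. If they rebound or disagree beyond the water control's scatter, the manager gets only minimum survival, my highest well-supported titer from minute ten on.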